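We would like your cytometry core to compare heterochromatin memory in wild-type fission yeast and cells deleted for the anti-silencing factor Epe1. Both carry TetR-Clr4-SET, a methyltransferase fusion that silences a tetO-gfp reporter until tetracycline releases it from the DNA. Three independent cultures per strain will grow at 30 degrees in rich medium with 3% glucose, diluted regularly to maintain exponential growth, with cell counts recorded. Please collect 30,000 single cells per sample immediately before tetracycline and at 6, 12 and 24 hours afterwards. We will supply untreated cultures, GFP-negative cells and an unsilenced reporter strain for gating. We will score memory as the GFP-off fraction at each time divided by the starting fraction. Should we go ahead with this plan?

Fission yeast in rich medium at 30 degrees doubles about every two and a half hours, so your samples fall at roughly two, five and ten generations after release. If methylated histones were simply shared between daughter strands, about a fifth of the original mark would remain at six hours, a few percent at twelve and a thousandth at twenty-four. Active removal would be faster still. Your window therefore covers both early loss and the period when continued silence requires real maintenance.

Reporter lag could make a reactivated cell look silent. However, tetracycline releases TetR quickly, and GFP matures in tens of minutes and accumulates over a generation or two. That may raise the six-hour off fraction in both strains, but it is short compared with twenty-four hours. Because you are watching fluorescence appear, the long lifetime of GFP does not hold up the readout, and your negative and unsilenced controls show where to place the gate.

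Growth differences could also mimic memory, since slower cells dilute their marks less often. Even if the deletion strain grew 20% more slowly, though, it would complete about eight generations against ten, leaving under half a percent of the original mark by dilution alone. Your cell counts will reveal any such gap, and regular dilution in 3% glucose keeps starvation from altering silencing.

As for precision, 30,000 cells give a counting error of at most 0.3 percentage points, and even a 1% silent population supplies 300 events. Variation between cultures will be larger, and your three replicates measure that. Dividing by the starting fraction would be unstable only if few cells began silent, which is unlikely with tethered Clr4, while the untreated cultures will show any drift.

I am confident that this design can distinguish a substantial difference in memory between the two strains. Please go ahead as planned.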